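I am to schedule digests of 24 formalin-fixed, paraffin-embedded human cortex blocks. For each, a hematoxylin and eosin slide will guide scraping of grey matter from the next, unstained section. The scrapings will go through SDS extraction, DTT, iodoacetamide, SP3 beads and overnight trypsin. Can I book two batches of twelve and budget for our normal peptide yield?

My timetable rests on chemistry done in a crude lysate. Anything left from earlier handling is still present then, and could hold back a reaction and leave me repeating batches.

The mention of eosin makes me pause. When tissue carrying both stains is reduced and alkylated before bead clean-up, as little as a fifth of the peptide may come through, probably owing to that dye. Washing the proteins first brings the yield back.

But the dye would have to be in my tube. The stained slide is only a map, and everything I digest is unstained, for which the standard order works.

So I'll book the two batches at our normal yield. On each first day I'll extract, reduce and alkylate in the lysate, bind and wash on beads, and start trypsin. On the second I'll finish digestion and clean the peptides.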